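A hasty reader, seeing a "kinase-dead" enzyme restore gene expression, concludes that the job needs no kinase activity. Yet the K78I mutant of LKB1 reportedly keeps some activity. This is probably enough to restore expression in tumour cells lacking LKB1, although the mutant fails to slow their growth.

Movement researchers face a similar trap. They measure unconscious adaptation to a rotated cursor by asking people to suspend deliberate aiming on occasional trials. A little aiming probably carries over, so remembered strategy passes for better unconscious learning. Each method counts a diminished influence as an absent one.

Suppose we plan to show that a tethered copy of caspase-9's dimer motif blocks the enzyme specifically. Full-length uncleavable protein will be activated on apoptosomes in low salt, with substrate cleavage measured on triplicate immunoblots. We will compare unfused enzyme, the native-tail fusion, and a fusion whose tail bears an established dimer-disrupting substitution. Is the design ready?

Once again, a minimal intervention is being treated as total, although a remnant might do the whole job. The substitution corresponds to K78I or the request to stop aiming, and leftover affinity to leftover catalysis or strategy. Tethering beside an intact site lets weak affinity count. Inhibition would then seem independent of the motif's binding, just as expression seems independent of the kinase.

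The design needs changing, because under these conditions the point-mutant tail can inhibit fully, probably by still capping the interface. A form that dimerizes better may bind the tail better as well. For LKB1, a more disabling point mutation is available, but here the safer course is to disrupt the whole pattern of contacts. Add a scrambled tail of the same composition and linker, and regard the point mutant as a weakened competitor. Compare all four proteins at equal concentrations, requiring the native tail to inhibit and the scramble to match unfused enzyme. Repeat that check whenever the protein form, activator or buffer changes.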